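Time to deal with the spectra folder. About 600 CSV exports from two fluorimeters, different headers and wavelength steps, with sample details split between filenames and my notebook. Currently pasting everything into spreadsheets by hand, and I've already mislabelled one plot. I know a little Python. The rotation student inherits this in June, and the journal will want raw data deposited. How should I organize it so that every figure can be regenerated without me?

Keep the raw files untouched, describe them in one sample table, and make every figure by script.

1. Copy all exports into a backed-up, read-only folder.
2. Generate samples.csv from the filenames, one row per file, then add instrument, sample, conditions, matching blank and notebook page. Do the paper's files first.
3. Write one pandas reader per fluorimeter, returning identical columns. Interpolate only when combining spectra.
4. Give each figure a script that takes its labels from the table, preventing hand-labelling slips, and add one that runs them all.
5. Keep everything in Git with a README and pinned package versions, then deposit it on Zenodo.

Before June, have a colleague regenerate the figures on another computer using only the README.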